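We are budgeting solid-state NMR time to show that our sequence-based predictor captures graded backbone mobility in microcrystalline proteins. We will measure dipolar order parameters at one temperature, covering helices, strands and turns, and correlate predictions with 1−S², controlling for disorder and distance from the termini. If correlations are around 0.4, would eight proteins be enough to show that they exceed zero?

Your sample size depends on what an uninteresting model would score, and your measurements span classes that are easy to identify. If such classes have different typical values, anything that identifies them correlates with the data. More replication only makes that cheap success more significant.

Here, turns may move more than helices and strands even in ordered regions far from either end, so neither control removes the contrast. This inflates apparent skill against solution ensembles, and I would suspect it in microcrystals. Eight proteins might therefore certify a model that only locates turns.

Budget for showing an advantage over a secondary structure ranking, a hurdle that established predictors can miss. Convert PSIPRED output to helix = 1, strand = 2 and coil = 3. For each protein, subtract this rule's Spearman correlation from your predictor's, using average ranks for ties. Estimate the spread of those differences from existing or pilot data, then choose enough proteins for a Wilcoxon signed-rank test to detect the smallest gain you care about. Keep that gain realistic. Even structure-based simulation reaches only about 0.7 on small solution ensembles, so score CABSflex on your pilot proteins too before requesting the time.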